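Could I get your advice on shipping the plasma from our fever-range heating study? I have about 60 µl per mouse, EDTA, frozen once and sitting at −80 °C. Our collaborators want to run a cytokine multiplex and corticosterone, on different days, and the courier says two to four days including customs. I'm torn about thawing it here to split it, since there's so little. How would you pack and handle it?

I wouldn't thaw it. Ship the tubes as they are on dry ice, and have your collaborators split them when they thaw for the multiplex. That gives the cytokines just one thaw, and corticosterone tolerates a second well.

Ask them to thaw on ice, mix gently, spin at about 10,000 g for 5 to 10 minutes at 4 °C, and refreeze 10 µl for corticosterone straight away. That is usually ample because the assay uses diluted plasma. Many mouse multiplexes need 12.5 to 25 µl per well, so confirm the volumes now, as duplicates could be tight.

For the shipment, I would do the following:

- Check caps and labels while working on dry ice, then seal the tubes in a cryobox inside a leakproof bag with absorbent.
- Surround that with 10 to 15 kg of dry ice in a thick polystyrene shipper, enough for about a week given possible customs delays. The outer box must be able to vent.
- Mark it UN1845 with the Class 9 label and dry ice weight, and have a trained shipper sign it off. Plasma from uninfected mice normally travels as an exempt animal specimen.
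- Have the recipient confirm import permits before booking, and include a customs invoice describing noninfectious mouse plasma for research.
- Send it on a Monday, avoiding holidays at either end, ideally with a courier that tops up dry ice. Add a temperature logger and email the sample list.

On arrival, the tubes should spend a few days at −80 °C, out of the sealed bag, before thawing. This lets carbon dioxide escape that could otherwise acidify such small samples.

Splitting first is only worthwhile if the assays are at different sites or you need a backup against loss. In that case, thaw once on ice, aliquot into low-binding tubes and treat every sample identically. If customs holds are common on that route, a liquid nitrogen dry shipper buys you more time.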